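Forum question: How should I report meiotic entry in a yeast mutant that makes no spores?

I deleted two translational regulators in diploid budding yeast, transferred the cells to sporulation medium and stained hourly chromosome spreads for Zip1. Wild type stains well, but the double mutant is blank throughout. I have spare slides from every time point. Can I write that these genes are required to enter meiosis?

Best answer: That sentence could assign an entry defect to cells that actually start meiosis. Deleting RNA regulators can remove a marker's signal without stopping the event it reports. Your wild type shows that the antibody works, but cannot show that the mutant still makes Zip1. The absence of spores does not settle it either, since cells can enter and fail later.

The precedent is C. elegans gld-1 gls-1. Its germ cells have no detectable HIM-3, so entry has to be recognized from phospho-SUN-1, a fall in nucleoplasmic REC-8 and crescent-shaped nuclei. That evidence covers one allele combination, making this only a possibility in yeast.

To check, stain your spare slides for chromosomal Rec8 and for Dmc1 foci, which report meiotic cohesin loading and recombination. Include wild type and an entry-defective ime1 deletion diploid. If both readouts appear in your mutant, score entry despite the blank Zip1 channel. Conclude that entry is blocked only if the independent readouts are negative too. Report the positive fraction for each marker, and assess synapsis and completion separately.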